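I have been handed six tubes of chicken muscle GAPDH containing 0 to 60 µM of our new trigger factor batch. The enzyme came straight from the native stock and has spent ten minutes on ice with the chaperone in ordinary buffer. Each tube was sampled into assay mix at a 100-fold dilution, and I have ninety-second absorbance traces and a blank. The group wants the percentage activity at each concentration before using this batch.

An initial slope counts the enzyme that is already active when the assay starts. That becomes a problem after refolding with a reversibly binding chaperone, because nearly folded subunits may still be waiting to assemble. Rebinding delays them in the cuvette, so early slopes undercount recovery more as chaperone rises. For such samples I would record past the lag, which can take ten minutes or more, and fit the steepest linear stretch.

My enzyme, however, was never unfolded. It went into these tubes as native tetramers and sat only briefly in mild buffer, so there is no pool of refolding subunits waiting for partners. Initial rates are the right measure.

I will give the traces my usual check for straightness and fit the opening portion of each. Then I will calculate activity (%) = 100 × (sample slope − blank slope)/(chaperone-free slope − blank slope). Ninety seconds is enough. If activity drops across the series, I will look for something in the batch or its buffer that interferes with the enzyme or assay.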